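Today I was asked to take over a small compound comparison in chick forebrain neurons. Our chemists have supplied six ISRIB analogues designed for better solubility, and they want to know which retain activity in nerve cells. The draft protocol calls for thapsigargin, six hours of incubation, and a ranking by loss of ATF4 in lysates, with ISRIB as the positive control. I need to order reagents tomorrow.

My worry is that even the positive control could fail this assay. ISRIB can spare ATF4 in thapsigargin-stressed rat cortical neurons while partly rescuing translation, so this ranking might discard good analogues. With only scant, mixed evidence to go on, I must check chick neurons directly.

I will titrate thapsigargin around 100 nM, comparing vehicle, stress alone, and stress with each compound, including 500 nM ISRIB. The PERK inhibitor GSK2606414, at 2 µM, becomes my control for ATF4 suppression. Parallel HEK293 wells will verify the ISRIB stock.

The essential purchase is homopropargylglycine with click reagents. At hour five, I will label at 50 µM for 30 minutes without methionine, then image single neurons against a cycloheximide control. I also need MAP2 staining to separate neuronal from glial nuclear ATF4, background subtracted, at about 6 and 24 hours, plus CHOP and heme oxygenase 1 assays if I can validate them in chick.

I will score everything as (stress − stress with compound)/(stress − vehicle) and rank on translation. An analogue that restores synthesis stays in, however dark its ATF4 band.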